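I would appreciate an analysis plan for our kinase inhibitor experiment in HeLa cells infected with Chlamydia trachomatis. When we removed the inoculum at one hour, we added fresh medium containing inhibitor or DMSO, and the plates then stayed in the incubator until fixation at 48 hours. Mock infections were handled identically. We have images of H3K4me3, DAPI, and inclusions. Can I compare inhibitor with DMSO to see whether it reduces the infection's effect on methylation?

Hypermethylated nuclei emerge late in infection as demethylase activity declines. Refeeding around 24 hours partly suppresses them, which makes untouched controls necessary for midcourse dosing. Your only medium change came at inoculum removal, so the DMSO cultures developed without interruption.

Go ahead and compare inhibitor with DMSO. Mask the inclusions, measure each nucleus, and report intensities together with the percentage exceeding twice the corresponding mock mean. Quantify inclusion fluorescence as well, because an inhibitor that restricts bacterial growth could lower H3K4me3 indirectly.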